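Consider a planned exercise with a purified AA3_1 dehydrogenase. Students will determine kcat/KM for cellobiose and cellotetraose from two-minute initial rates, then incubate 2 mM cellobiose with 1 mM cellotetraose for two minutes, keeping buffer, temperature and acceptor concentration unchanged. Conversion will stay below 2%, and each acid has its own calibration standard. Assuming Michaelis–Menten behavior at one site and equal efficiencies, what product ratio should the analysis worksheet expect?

Unequal detector responses need not concern us, since each acid is calibrated individually. We are, though, using constants measured apart to predict a contest, and such constants may not carry over to a different reaction regime. During hours of conversion with a regenerated acceptor, an AA3_1 enzyme can favor longer chains beyond prediction, for reasons still unknown.

This exercise involves no such extrapolation. Acceptor and timescale match the original assays, products barely accumulate, and the sugars compete for one Michaelis–Menten site. These are the conditions for which the standard competition equation is derived.

Apply it as usual: the ratio of rates equals the ratio of efficiencies multiplied by the ratio of concentrations. That gives 1 × 2, so the worksheet should expect two moles of cellobionic acid per mole of cellotetraonic acid, within experimental error.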